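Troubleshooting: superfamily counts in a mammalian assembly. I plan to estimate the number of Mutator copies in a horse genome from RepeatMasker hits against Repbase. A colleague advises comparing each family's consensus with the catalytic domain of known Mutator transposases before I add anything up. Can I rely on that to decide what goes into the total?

Yes. It shows which families have protein evidence for the name, although it cannot prove absence. Horse sequences labelled Mutator lack a detectable Mutator transposase, so summing labels could give a large, unconfirmed total. Search six-frame translations of each consensus against trusted transposases from Mutator and other superfamilies. Run known intact and decayed Mutator elements as controls, withholding both candidates and controls from the references. Count families whose catalytic DDE domain best matches Mutator, or whose termini clearly link them to a validated family. Reassign clear matches to other superfamilies, and list the rest separately as unconfirmed.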